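An environmental microbiologist would naturally assume that dissolved carbon disappearing from a bottle of sludge and polymer has been eaten. Yet some can leave solution unmetabolised, probably as fragments sticking to sludge or glass. Counting it all as biodegradation flatters the polymer, so such claims should rest on oxygen uptake.

A yeast microscopist may likewise use total staining for RPA, a protein that coats single-stranded DNA, to measure the trimming of broken DNA ends. But RPA also forms clumps of unknown nature, even in mutants unable to trim, and these should inflate the total.

Both measurements bear the name of one process while responding to several.

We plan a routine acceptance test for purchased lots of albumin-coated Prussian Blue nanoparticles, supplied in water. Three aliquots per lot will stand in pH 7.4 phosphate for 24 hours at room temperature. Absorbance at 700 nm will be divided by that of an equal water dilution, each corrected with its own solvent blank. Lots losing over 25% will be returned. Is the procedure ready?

Again a total is given a single explanation, so any other source of it will swell the estimate.

| Total | Named process | Also included |
|---|---|---|
| Carbon removed | Biodegradation | Probable sorption |
| Nuclear staining | DNA trimming | Clumps |
| Absorbance lost | Decomposition | Spectral response to pH |

Solvent blanks contain no particles and cannot reproduce that response. A good lot losing 15% would appear to lose about 32% and be returned.

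The procedure needs a new reference. Transfer to pH 7.4 reversibly blue-shifts the band and cuts its height by about 20% in seconds, whereas decomposition takes hours. Unlike the sludge test, this one can therefore be repaired by timing alone. Mix each aliquot into buffer already at temperature, read within a minute, and call that blank-corrected value 100%. Keep to 700 nm, verify the final pH, and apply the 25% limit to the decline from that first buffer reading.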